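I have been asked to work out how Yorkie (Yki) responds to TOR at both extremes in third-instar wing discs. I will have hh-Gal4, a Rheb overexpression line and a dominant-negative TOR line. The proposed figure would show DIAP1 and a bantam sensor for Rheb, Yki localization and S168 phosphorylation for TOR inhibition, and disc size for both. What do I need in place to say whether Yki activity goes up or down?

That figure could fool me twice. Rheb lowers DIAP1 and bantam activity with no detectable shift in Yki transcriptional reporters, likely by going around Yki. TOR inhibition makes Yki more nuclear and less phosphorylated in the pouch while its targets decline. My verdict has to come from transcription.

First, I will cross fj-lacZ and 2B2C-lacZ into the control and both TOR genotypes. I cannot depend on ex-lacZ alone, because it can miss Gal4-driven inhibition at 25°C despite responding at 29°C.

Second, I will run Yki RNAi with each reporter, keeping hh-Gal4 and the temperature identical throughout. I will image DIAP1 or the bantam sensor together with a reporter, so that differences in driver strength or timing cannot explain a mismatch. For inhibition I will score the pouch separately, since the pattern is not evident in hinge or body wall.

Third comes interpretation. A reporter that ignores the RNAi tells me nothing. One that drops with my TOR manipulation points to lower Yki output. One that drops only with the RNAi gives me no reason to blame Yki, although long-lived lacZ could hide a modest decline.

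Should the readouts conflict, I can add Yki chromatin immunoprecipitation, remembering that it measures only binding. That takes 150–200 discs per genotype, with IgG, unrelated-locus and Yki-knockdown controls. Normal enrichment at diap1 should be two- to threefold. For low TOR, I would induce disc-wide inhibition 8–10 hours before dissection and expect strong inhibition to remove about half the binding. Under high TOR, Yki should stay bound at bantam.

Finally, cell death can conceal extra growth in a normal-sized Rheb disc. I will stain for active caspase and co-express DIAP1, which causes no overgrowth itself.

I will order the reporter and RNAi stocks today and build the figure around them, with the other readouts shown alongside.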